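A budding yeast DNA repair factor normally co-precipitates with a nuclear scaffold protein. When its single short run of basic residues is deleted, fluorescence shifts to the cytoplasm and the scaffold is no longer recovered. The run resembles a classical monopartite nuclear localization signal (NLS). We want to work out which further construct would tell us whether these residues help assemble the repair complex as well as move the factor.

The customary test appends a foreign NLS, but that could restore two things at once. Co-precipitation requires both nuclear access and binding competence. A new basic signal supplies access and conceivably competence too, wherever it is attached. Rescue therefore cannot establish an import-only role.

We must instead hold access constant while altering the native motif. Importin relies on core positions one, two and four, so substitute only position three, append nothing, and repeat the imaging and precipitation. If nuclear localization persists while association falls, the motif contributes beyond transport. Unchanged association leaves the other three positions untested.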